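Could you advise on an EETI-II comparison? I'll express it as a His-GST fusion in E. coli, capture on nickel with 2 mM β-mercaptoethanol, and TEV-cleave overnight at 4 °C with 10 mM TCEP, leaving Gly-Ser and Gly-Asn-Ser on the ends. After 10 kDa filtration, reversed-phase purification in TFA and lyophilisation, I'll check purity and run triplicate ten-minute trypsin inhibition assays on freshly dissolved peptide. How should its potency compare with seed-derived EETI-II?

I first wonder about the extra terminal residues, but they lie outside the trypsin-binding loop and should have only a modest effect on a properly folded knot.

The disulfides worry me much more. EETI-II needs three to hold that loop in shape. Cytoplasmic expression and mercaptoethanol already disfavour their formation, and 10 mM TCEP overnight should leave the peptide largely reduced. Purification removes the TCEP, but TFA keeps the thiols protonated, and lyophilisation provides no folding step. The product could therefore give one clean peak while being unfolded.

Could it recover during the assay? EETI-II does refold readily in mildly alkaline conditions, but air oxidation generally takes hours. Ten minutes should produce little native inhibitor, and trypsin can meanwhile cleave the reduced chain.

I expect it to be far less potent than seed-derived EETI-II, possibly almost inactive, with any residual inhibition coming from a small folded fraction. I would add oxidative folding after TCEP removal, for example overnight in dilute ammonium bicarbonate near pH 8 with reduced and oxidised glutathione, then repurify. After confirming a 6 Da loss relative to the reduced peptide and no free thiols, I would expect potency close to that of the seed material.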